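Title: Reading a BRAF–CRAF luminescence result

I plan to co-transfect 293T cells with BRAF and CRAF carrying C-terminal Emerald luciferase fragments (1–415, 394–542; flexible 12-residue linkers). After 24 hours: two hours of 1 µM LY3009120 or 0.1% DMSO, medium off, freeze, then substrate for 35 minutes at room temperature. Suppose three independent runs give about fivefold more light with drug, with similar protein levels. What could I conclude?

The two luciferase fragments give appreciable light only when brought together, so the signal reports proximity of the tagged BRAF and CRAF. The fragments may associate a little by themselves, particularly when overexpressed, but that background is present in both drug and DMSO wells. To produce a fivefold rise, it would have to increase with treatment, through either much more protein or a direct effect of the drug on fragment affinity. Protein levels are similar, and there is no good reason for a RAF inhibitor to join luciferase fragments. Freezing and substrate incubation are also shared. If anything, constant background makes the fold increase understate the change in kinase association.

The drug does have a clear route through the kinases. LY3009120 is a type II pan-RAF inhibitor that holds the kinase domain in a DFG-out, alpha-C-in conformation, which favours side-to-side dimers. Two hours at 1 µM is ample for that, and a fivefold response across three independent runs is well beyond ordinary well variation. The light is a relative measure, so it does not give the fraction of RAF in dimers or imply that those dimers are catalytically active.

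You could conclude that LY3009120 promotes association of the tagged BRAF and CRAF in 293T cells, consistent with drug-induced heterodimerisation, raising the complementation signal about fivefold over vehicle.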